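Skimming, I'd have said that ubiquitin's fragile bond to cysteine could never survive boiling and digestion for mass spectrometry. But with plenty of conjugate and no reducing agent, the attachment site can still be identified, because only some of the peptide has to last.

I'd also have written off fluorescent lactate sensors in fixed fly brains. Yet differences between genotypes remain readable after brief cold fixation, possibly because the sensor's shape is preserved. Neither measurement needs the specimen in its original state.

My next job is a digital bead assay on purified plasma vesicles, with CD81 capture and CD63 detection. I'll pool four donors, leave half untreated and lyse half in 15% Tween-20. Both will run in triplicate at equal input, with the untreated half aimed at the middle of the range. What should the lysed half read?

Answering "nothing" would confuse losing the structure with losing the signal, which can rest on a mere remnant. My counterpart to the surviving peptide or sensor is any bit of membrane with both markers. Expecting a blank, I'd mistake real signal for nonspecific binding.

The parallels suggest only persistence. The particular fact, thinly documented, is that 15% Tween-20 can give about 2.7 times the untreated reading, probably because each vesicle yields several double-positive pieces. That could go off scale. I'll put the untreated half below a fifth of the upper limit, and also run the treated half diluted fourfold. For a reading near background, I'll sonicate a separate aliquot for about 20 minutes, cool and without detergent.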